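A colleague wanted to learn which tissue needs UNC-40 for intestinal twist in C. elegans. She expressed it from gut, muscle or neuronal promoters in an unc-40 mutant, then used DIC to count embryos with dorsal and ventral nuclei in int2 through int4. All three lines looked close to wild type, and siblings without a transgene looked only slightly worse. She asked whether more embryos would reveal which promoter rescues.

More embryos will not fix this readout. Nuclei can sit dorsally and ventrally in unrotated rings, so even unrescued mutants look nearly normal. Reimage every line with intestinal and general membrane reporters at about 395–440 minutes. In transverse slices, count a ring as rotated only if both cell boundaries have left the midlines in the same rotational direction, giving dorsal and ventral cells. Unrescued siblings should almost always fail in int3 and int4. Track the right cell from before rotation too, because a backwards turn is not rescue.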